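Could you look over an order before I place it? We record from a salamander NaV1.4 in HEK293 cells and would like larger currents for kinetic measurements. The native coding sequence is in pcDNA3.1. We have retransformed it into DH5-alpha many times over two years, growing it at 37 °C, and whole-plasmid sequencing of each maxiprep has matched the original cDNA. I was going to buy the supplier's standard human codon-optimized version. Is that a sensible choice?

Yes, order the standard version. Extra design work becomes worthwhile when a sodium channel gene deletes or rearranges in E. coli. Routine optimization may not cure that, and the remedy to try is resynthesis with the DNA changed as far as possible and the protein preserved. Your gene has come through two years of ordinary propagation with its full sequence intact, so you have no instability to cure. Your goal is expression, which is what the supplier's software is designed for.

Submit the verified coding sequence, select human optimization, and check that the returned design translates to exactly the same protein. Keep the vector and Kozak context the same so that the comparison is fair. Grow the plasmid as usual, then digest and fully sequence the preparation, as you would for any new construct.

Transfect equal amounts of the old and new plasmids in parallel, with a mock control, and compare peak current divided by cell capacitance. Optimization does not guarantee larger currents, so keep your native stock until you have the answer.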